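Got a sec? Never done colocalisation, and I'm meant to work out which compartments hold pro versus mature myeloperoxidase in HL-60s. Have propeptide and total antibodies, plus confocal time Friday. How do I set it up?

Co-stain propeptide, total MPO and one compartment marker per slide: calnexin (ER), GM130 (Golgi) or CD63 (azurophil granules), using different host species or isotypes. Expect precursor, which binds both antibodies, mainly in the ER, and total-only staining in granules.

Cytospin 50,000 undifferentiated cells per spot, fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton for 10 and block with serum plus Fc block. Apply primaries overnight by Thursday, then cross-adsorbed secondaries at 1:500. Include single-stain and secondary-only controls.

Take sequential, unsaturated stacks at 63x and one Airy unit. Measure Manders' coefficients for about 30 cells in Fiji's JACoP, rotating one channel 90° to estimate chance overlap.

Precursor with a hidden propeptide also looks mature, so if possible stain cells showing only precursor on a reducing blot (try MPO-transfected CHO). If they have total-only puncta too, or you lack this control, call yours "propeptide-negative" for now. Either way, confirm by blotting granule fractions (precursor about 90 kDa, mature heavy chain about 60).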